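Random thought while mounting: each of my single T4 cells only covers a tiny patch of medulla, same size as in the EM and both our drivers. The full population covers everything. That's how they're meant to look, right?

Yes, that's how they should look. Each T4 has a small dendritic arbor in the innermost medulla layer, M10, spanning just a handful of columns, because it detects motion in one small part of the visual field. Thousands of these overlapping arbors together cover the whole layer.

With the size matching the EM and both drivers, there's nothing to chase. Carry on mounting.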